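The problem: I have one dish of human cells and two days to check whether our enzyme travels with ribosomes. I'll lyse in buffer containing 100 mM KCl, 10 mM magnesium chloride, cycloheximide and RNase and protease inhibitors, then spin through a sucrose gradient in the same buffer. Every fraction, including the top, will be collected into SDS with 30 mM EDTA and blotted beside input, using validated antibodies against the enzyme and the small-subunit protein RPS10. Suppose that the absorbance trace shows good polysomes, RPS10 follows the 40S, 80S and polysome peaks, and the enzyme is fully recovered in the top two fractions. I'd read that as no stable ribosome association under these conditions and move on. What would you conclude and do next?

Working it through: The negative result is informative only if ribosomes stayed intact, the enzyme had a fair chance to remain bound, and a bound pool would have been detected.

EDTA strips magnesium and separates ribosomal subunits, but here it meets the sample after fractionation, when it can no longer change where anything sedimented. During lysis and spinning, magnesium and cycloheximide preserve the ribosomes. The good polysome trace and matching RPS10 distribution confirm this, and also exclude serious RNase damage.

Potassium can precipitate dodecyl sulfate, particularly in the cold, so collecting KCl fractions into SDS could in principle lose protein. Dense sucrose could likewise disturb loading of the heavy fractions. However, RPS10 is detected in those fractions, and the enzyme is fully accounted for at the top relative to input. There is no substantial missing pool to assign to a precipitate or a pellet. Denaturation in SDS also makes it implausible that ribosome binding hides the epitope, and both antibodies are validated.

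The buffer could affect binding itself, but 100 mM KCl is close to physiological ionic strength and far below the salt normally used to strip ribosomes of associated factors. Magnesium at 10 mM is an ordinary choice for such gradients. Cycloheximide holds elongating ribosomes in a restricted set of states, and dilution during a long spin lets rapidly exchanging partners fall away. A transient or state-specific contact could therefore be missed, as could a very small bound fraction. Those possibilities lie outside the proposed claim, which is already limited to stable association under these conditions. Crosslinking would address a different question, and nothing observed gives a reason to pursue it. An RNase or EDTA gradient would help to interpret an enzyme that sedimented quickly, but there is no such signal to explain.

The proposed reading is sound, and confidence in it is high. The enzyme shows no detectable stable association with ribosomal subunits, monosomes or polysomes under these conditions. Record that with the trace and blots, and move on without another experiment.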